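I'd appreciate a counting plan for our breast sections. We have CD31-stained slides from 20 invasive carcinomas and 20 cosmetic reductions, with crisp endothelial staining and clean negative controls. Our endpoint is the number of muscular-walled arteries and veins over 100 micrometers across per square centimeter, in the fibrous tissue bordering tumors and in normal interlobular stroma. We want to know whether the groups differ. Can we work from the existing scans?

Yes, the scans are suitable. CD31 can distort normal-versus-tumor comparisons when the count includes lobular capillaries, many of which may stain only for CD36. That finding varies among laboratories and would need checking by co-staining in any later capillary project. Your endpoint covers only large muscular vessels, which ordinarily stain for CD31 and are also recognizable by their walls, so no extra marker is needed.

1. Fix the width of the tumor border in advance, and outline eligible stroma in both groups, leaving out folds and tears.
2. Search the whole outlined area, since vessels this large are sparse.
3. Identify CD31-lined profiles with a muscular wall. Apply the 100-micrometer cutoff to the short axis so that oblique cuts do not qualify smaller vessels.
4. Count each qualifying profile once and divide by the area examined.
5. Have a second reader score a subset independently.

Compare the groups using one density per patient, and report the difference with a confidence interval.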